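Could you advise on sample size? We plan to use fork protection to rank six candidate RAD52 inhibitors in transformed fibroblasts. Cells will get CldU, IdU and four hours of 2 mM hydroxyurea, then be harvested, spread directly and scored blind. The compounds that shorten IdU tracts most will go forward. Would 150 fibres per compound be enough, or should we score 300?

Before choosing a number, ask whether tract length can register the damage you're ranking. A structure marked on both of its halves stays visible when one half goes, and more counting can't recover a difference that never reaches the image.

Here the halves are the two nascent strands of a reversed fork. With RAD52 inhibited, MRE11 appears to remove one and leave its partner, which stains at full length. Your best compound could therefore tie with vehicle and be discarded, even at 300 fibres.

Spend the extra effort on S1 nuclease, which digests the leftover strand and turns hidden degradation into shortening. Permeabilise the cells, wash, and incubate with 20 U/mL S1 or buffer alone for 30 minutes at 37°C before spreading. Pilot this with vehicle and an established RAD52 inhibitor, each with and without 50 µM mirin to block MRE11, plus unstalled controls. The effect size isn't well established, so start with 150 dual-labelled fibres per sample in three independent experiments. Size the screen from the variation between those experiments, and rank compounds by mirin-sensitive shortening relative to S1-treated vehicle.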